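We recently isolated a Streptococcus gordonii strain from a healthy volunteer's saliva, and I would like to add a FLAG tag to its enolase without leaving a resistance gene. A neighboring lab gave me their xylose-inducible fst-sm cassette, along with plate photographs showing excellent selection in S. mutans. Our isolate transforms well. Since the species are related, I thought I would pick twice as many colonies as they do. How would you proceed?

A single repressor residue can change a cassette's selection a thousandfold in one species while making no visible difference in another. With fst-sm, XylR(A7T) and XylR(A7S) both work in S. mutans, but only A7T selects usefully in S. gordonii. Doubling your picks cannot rescue that failure.

Sequence the gift, then test A7T alongside it at your tagging site, because single-strain evidence may not hold for your isolate. For several clones, divide CFU/mL on plain agar by CFU/mL on 1% xylose. Look for 1,000 or more and unimpaired uninduced growth. A ratio around one means you need another variant.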